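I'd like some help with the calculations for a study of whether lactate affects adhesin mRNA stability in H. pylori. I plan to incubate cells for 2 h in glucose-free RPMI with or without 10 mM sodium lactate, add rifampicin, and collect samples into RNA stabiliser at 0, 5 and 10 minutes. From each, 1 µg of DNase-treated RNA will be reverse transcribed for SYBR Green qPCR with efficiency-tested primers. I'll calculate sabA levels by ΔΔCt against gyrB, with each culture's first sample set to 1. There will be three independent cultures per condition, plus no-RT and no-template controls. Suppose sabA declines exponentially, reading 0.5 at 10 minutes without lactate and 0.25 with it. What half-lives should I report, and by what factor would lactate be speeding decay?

Taken at face value, your readings give half-lives of 10 and 5 minutes, but that assumes the reference stays constant. Rifampicin stops gyrB transcription too, and bacterial mRNAs typically decay within minutes. Loading 1 µg doesn't fix this, because that RNA is mostly stable rRNA and dividing by gyrB cancels the input anyway.

Your slopes therefore measure the sabA decay constant minus the gyrB decay constant: 0.069 per minute without lactate and 0.139 with it. For this to be negligible, gyrB would need a half-life of roughly an hour or more, which is unlikely. If its half-life were 5 minutes in both conditions, for illustration, the true sabA half-lives would be 3.3 and 2.5 minutes, only a 1.33-fold acceleration. Lactate could also change gyrB stability, which would alter the comparison further.

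So you can't report absolute half-lives or a twofold effect from these ratios. If gyrB decay is unaffected by lactate, both half-lives are shorter than 10 and 5 minutes, and the acceleration is less than twofold. Normalise instead to 16S rRNA, using suitably diluted random-primed cDNA, or to a spike-in. Then fit ln(fraction remaining) against time and use half-life = ln 2/k. Your raw Ct values at equal RNA input will give a provisional estimate.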